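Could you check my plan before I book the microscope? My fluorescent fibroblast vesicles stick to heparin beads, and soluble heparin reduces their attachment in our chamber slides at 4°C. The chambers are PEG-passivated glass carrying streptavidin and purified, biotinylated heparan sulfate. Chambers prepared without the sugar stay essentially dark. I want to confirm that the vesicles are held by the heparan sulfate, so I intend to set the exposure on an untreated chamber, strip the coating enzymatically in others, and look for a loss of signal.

Your plan is sound. Expecting a loss becomes risky on cells, where heparan sulfate (HS) can obstruct even vesicles that bind heparin and are blocked by it. With fibroblast vesicles on fibroblasts, stripping either surface can raise attachment about 2- to 2.5-fold, so the camera needs room for a several-fold gain. That evidence is narrow and laboratories disagree, so check the direction yourself if you move to cells.

Your HS, however, sits on passivated glass that holds almost nothing by itself. There are no membrane or matrix sites for vesicles to reach once it is gone, and the untreated chamber should be your brightest sample. Go ahead as follows.

1. Set the exposure on an untreated chamber with bound vesicles, keeping the brightest spots below saturation. Use that setting throughout.
2. Treat coated chambers with heparinases I and III, starting at 1.2 and 0.6 milliunits/mL for one hour at 37°C. Give paired chambers buffer alone, and include chambers without HS as blanks.
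3. Verify removal in spare chambers by immunostaining and by loss of binding of a known HS-dependent ligand. Increase the dose if needed.
4. Rinse out the enzymes thoroughly so that they cannot act on the vesicles.
5. Add equal vesicle concentrations, about 5 × 10^10 per mL, for one hour at 4°C. Wash, fix, and image.
6. Apply one threshold per experiment and measure integrated fluorescence per unit area.
7. Across independent paired experiments, calculate exp(mean(ln(treated/mock))) and t-test the log ratios against zero.

A fall toward the blank means just what you expect, which is that HS holds the vesicles on these slides.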